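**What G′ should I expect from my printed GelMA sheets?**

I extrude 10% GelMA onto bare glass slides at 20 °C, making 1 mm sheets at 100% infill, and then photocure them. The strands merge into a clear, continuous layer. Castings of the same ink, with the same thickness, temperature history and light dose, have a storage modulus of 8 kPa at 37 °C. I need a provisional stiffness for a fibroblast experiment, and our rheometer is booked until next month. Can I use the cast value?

**Best answer**

Yes, use about 8 kPa as your planning value.

Cast values can mislead badly when GelMA is printed into a sacrificial bath of gelatin microparticles. Those prints can be more than ten times softer even at full infill, probably because particles become trapped in the ink and later melt out, leaving pores.

You are extruding onto bare glass, so there are no bath particles to trap. Your strands fuse, and your ink, temperature history and cure match the castings. You therefore have no reason to apply a bath correction.

Proceed in the usual way.

1. Record the stiffness as "approximately 8 kPa, estimated from matched castings," so that nobody mistakes it for a measurement of the sheets.
2. Cut through a spare sheet and look for bubbles or gaps between strands. If you find any, adjust the flow or line spacing, since your estimate assumes continuous gel.
3. Keep the time and temperature before curing consistent, along with the light dose. Protect the sheets from drying, which would concentrate the polymer.
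4. When the rheometer is free, prepare about three independent print batches with castings from the same ink. Record the extrusion pressure, and soak both groups in your culture medium for a day at 37 °C.
5. Take 8 mm punches and test them between sandpaper-faced parallel plates. Workable settings are 37 °C, 1% strain and 0.1 rad/s. Use identical conditions for both groups.
6. Replace the provisional figure with the mean for the sheets, and report the spread between batches.

Some difference would be unsurprising, because strand fusion and curing at an exposed surface are rarely perfect. If the difference is large, check those two things first. Meanwhile, go ahead and design the fibroblast experiment around the cast value.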